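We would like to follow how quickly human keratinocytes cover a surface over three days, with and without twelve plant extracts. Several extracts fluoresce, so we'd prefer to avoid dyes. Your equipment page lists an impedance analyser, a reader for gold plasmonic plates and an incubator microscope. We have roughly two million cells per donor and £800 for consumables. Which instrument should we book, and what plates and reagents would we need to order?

Book the incubator microscope. Phase contrast measures coverage directly, without dyes or costly sensor plates. Impedance is better for barrier formation, and plasmonics for adhesion.

Order ten clear, flat-bottomed 96-well tissue culture plates, 500 ml of your usual keratinocyte medium with supplements, collagen I, trypsin with neutraliser, PBS and your extract solvent. That should fit within £800.

Seed about 3,000 cells per collagen-coated well, add extracts after overnight attachment, and image every two hours at 10x. Three concentrations in triplicate, plus solvent controls (0.1% DMSO at most), fit on two plates with PBS in the edge wells, using under 400,000 cells per donor. Compare time to 50% coverage, ideally across three donors.

Filter the extracts and check them in cell-free wells first, because precipitates can be counted as cells.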